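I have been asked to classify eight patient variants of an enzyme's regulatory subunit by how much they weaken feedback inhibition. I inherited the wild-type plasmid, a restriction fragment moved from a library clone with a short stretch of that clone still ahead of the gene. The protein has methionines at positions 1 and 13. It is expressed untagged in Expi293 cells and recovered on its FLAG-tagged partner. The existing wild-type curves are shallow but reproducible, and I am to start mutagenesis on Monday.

A rushed report could call damaging variants harmless, because my reference may already have lost most of its regulation. Those library bases might favor initiation at methionine 13. The product would still ride along on the FLAG partner, and substitutions in the first twelve residues would not even be in it. Every mutant would inherit the problem.

So I will fix the parent first. I will amplify the gene with only a clamp, restriction site and Kozak element ahead of it, leaving the N-terminus untagged. Residue two stays native, since changing it can itself spoil inhibition. I will also build a version beginning at residue 13 and sequence both from promoter through downstream junction.

Twelve residues at 0.11 kDa each make about 1.3 kDa, so I need a gel that resolves that. I want one wild-type band above the deletion, with mass spectrometry if it is ambiguous. Then I will compare specific activity and dose response for enzyme alone, wild type and deletion.

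The mechanism is plausible rather than proven, but recloning is cheap. Mutagenesis waits until my reference passes.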